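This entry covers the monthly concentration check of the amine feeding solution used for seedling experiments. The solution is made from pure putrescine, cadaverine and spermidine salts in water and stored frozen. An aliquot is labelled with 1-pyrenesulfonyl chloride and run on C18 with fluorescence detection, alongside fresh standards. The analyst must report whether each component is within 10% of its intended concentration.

Fully pyrene-labelled linear polyamines give one peak each. Summing several peaks becomes necessary with histamine, which can give three with this reagent, including one just after cadaverine. This solution contains only linear amines, so ordinary integration applies.

1. Match each component to its standard by retention time, because each has a single product.
2. Integrate that peak alone, including for cadaverine, since there is no histamine to overlap it.
3. Read each concentration from its own calibration line, because responses differ between amines, and apply the 10% limit.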